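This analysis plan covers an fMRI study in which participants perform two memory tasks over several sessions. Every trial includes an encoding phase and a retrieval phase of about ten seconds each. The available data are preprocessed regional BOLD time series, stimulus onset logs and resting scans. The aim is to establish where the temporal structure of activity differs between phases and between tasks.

We will apply detrended fluctuation analysis to concatenated phase segments. Concatenation generally raises the Hurst exponent H above its intact-run value, potentially by a few tenths, and can remove most of the gap between task and rest when both are segmented. A contrast with an intact run would therefore mix processing with cognition. All cognitive contrasts will use similarly processed series from the same region.

1. We will extract segments of equal length from each phase's stimulus onset and concatenate them in order, aiming for roughly 400 points per series.
2. We will cut rest into segments of that length, shuffle their order and match the total number of points.
3. Each series will be demeaned and cumulatively summed. After removing a quadratic trend in each window of size s, we will calculate the root-mean-square residual F(s).
4. We will average F(s) over sessions for each region and condition. H will be the slope of log F on log s, across small scales that are linear in every condition compared.
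5. We will compare phases, tasks and segmented rest region by region. Similar global means will not count as evidence that conditions are alike.
6. We will verify that shuffling single time points gives H near 0.5, whereas shuffling segments may leave it high. We will also check that the spectral exponent approximately satisfies β = 2H − 1, allowing for distortion by nonstationarity.
7. We will add two reasonable but unvalidated controls. Refitting intact runs over the chosen scales will assess the fitting range's contribution, and cutting rest at the actual task timings will preserve order and gaps.

The expected rise rests on limited evidence and may not appear in strongly engaged regions or with our timing, so we will measure it. We will report H as a comparative index of short-scale structure. It cannot demonstrate long-range memory within a phase, and segments may contain neighbouring events.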